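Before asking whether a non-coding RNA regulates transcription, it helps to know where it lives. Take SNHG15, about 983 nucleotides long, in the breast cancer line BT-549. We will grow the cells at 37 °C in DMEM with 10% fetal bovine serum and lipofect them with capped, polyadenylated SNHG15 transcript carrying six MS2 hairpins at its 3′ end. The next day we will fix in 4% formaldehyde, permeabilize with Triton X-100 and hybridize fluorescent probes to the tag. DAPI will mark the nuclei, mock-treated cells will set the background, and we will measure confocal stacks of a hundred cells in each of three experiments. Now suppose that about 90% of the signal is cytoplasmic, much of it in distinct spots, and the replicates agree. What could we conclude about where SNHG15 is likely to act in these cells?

Let's draw the route our RNA takes. Native SNHG15 is made in the nucleus, where it is spliced, coated with proteins and either retained or exported. Our transcript arrives from outside in lipid complexes, which the cell takes up by endocytosis. Typically only a small share escapes the endosomes, and that share lands in the cytosol. A capped, polyadenylated RNA has no general route from there into the nucleus, apart from some access during mitosis.

Now we ask what the probes see. They find MS2 sequence wherever it is accessible, and after fixation and Triton that can include RNA in endosomes and in complexes stuck to the cell surface. With most of the delivered material likely to be trapped, this is easily enough to dominate the image. We would expect bright cytoplasmic spots from almost any RNA delivered this way. Mock cells contain no tag, so they cannot reveal the problem, and the replicates will agree because delivery works the same way each time.

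We might also worry that the hairpins or the excess copies disturb processing or export. That could matter for a construct transcribed in the nucleus, but our RNA skips those steps altogether. Even an untagged transcript at a low dose would start on the wrong side of the nuclear envelope.

So we could conclude essentially nothing about where SNHG15 acts. The 90% most likely describes lipofected cargo, much of it endosomal, and does not argue against a role in transcription. We should instead probe endogenous SNHG15 in untransfected BT-549 cells by single-molecule FISH, targeting exons to avoid the intronic snoRNA and using knockdown to confirm specificity. Fractionation with RT-qPCR, using NEAT1 and GAPDH mRNA as markers, would provide a cross-check. The native RNA may still prove cytoplasmic, but this experiment would not have shown it.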